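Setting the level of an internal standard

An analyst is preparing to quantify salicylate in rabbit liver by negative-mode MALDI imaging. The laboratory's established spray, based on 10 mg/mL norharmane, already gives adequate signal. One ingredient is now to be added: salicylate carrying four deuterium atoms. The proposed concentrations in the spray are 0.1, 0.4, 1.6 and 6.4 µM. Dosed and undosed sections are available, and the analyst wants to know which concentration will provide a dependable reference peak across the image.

The concentrations are micromolar. Norharmane at 10 mg/mL is about 60 mM, so even the largest addition supplies only about one molecule for every ten thousand of matrix.

This matters because widely spaced trials become unreliable when an ingredient changes how the matrix crystallizes. Peracetic acid does so at millimolar levels. It favors fine, uniform norharmane crystals and stronger salicylate signal near 5 mM, but by 10 mM it is worse than adding nothing. Choosing its concentration requires small steps and microscopy on tissue. A trace of labeled analyte is far too dilute to remodel the coating in that way. Its peak should rise steadily with the amount added, and the fourfold series is appropriate.

The ordinary procedure therefore applies.

1. Prepare the established matrix with each proposed concentration, plus a portion without standard. Keep all other ingredients and sprayer settings constant.
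2. Coat neighboring dosed and undosed sections with each solution, preferably in triplicate.
3. Record salicylate at m/z 137.02 and the labeled standard at m/z 141.05, using the same acquisition settings throughout.
4. Examine sections sprayed without standard for interference at m/z 141.05. Examine undosed sections sprayed with standard for any contribution at m/z 137.02.
5. Select a concentration whose peak is well above noise throughout the tissue, does not saturate the detector, and is comparable to typical salicylate peaks in dosed liver. If all are too faint, extend the series by another fourfold step.
6. Spot known amounts of salicylate onto undosed liver, apply the selected spray, and plot the ratio of the two intensities against amount. Confirm that the calibration covers the study samples.
7. Check accuracy with separately prepared spots, and recalibrate for any other tissue type.

A reference peak works over a broad range of intensities, so searching between adjacent levels would add little.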